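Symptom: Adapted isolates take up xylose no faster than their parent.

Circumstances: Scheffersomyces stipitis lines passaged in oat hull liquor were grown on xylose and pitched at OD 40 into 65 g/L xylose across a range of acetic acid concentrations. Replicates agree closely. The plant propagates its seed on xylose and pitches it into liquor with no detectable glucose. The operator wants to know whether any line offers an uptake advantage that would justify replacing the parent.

Interpretation: Accept the result. These lines show no uptake advantage under the conditions tested.

A screen using only xylose-grown inocula can overlook improved strains when the process makes cells move from glucose to xylose under acid stress. Adaptation sometimes appears to improve that changeover while leaving the induced rate no better, and such a process calls for precultures on both sugars. Here, however, the seed grows on xylose and the liquor supplies no glucose. Plant cells enter already induced, just as the assay cells did. Even a line that excelled at the changeover would have no occasion to use that ability.

Action: Keep the existing preculture and finish the usual analysis. Verify that pH and aeration matched across flasks. Divide the fall in xylose concentration by the product of elapsed time and mean biomass concentration, using a shared interval from pitching to a point before any flask ran out. Compare ethanol yields too. Retain the parent unless a line offers better yield or volumetric productivity in the actual liquor.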